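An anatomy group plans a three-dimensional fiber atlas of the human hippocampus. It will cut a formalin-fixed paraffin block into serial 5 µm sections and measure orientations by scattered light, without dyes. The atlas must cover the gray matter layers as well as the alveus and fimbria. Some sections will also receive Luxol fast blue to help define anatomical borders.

**1. At what point should each section be scanned, and why?**

Scan it while it is still in paraffin. Clearing the wax first seems natural, but in at least some sections of this kind, xylene leaves gray matter orientations indistinguishable from noise. White matter remains measurable, so the atlas could have convincing tracts with gaps between them. In wax, both tissues give orientations.

**2. Can the group reuse the exposure it uses for stained slides?**

No. Waxed sections are far brighter and could saturate the camera. One camera and lamp combination works at 7 ms in wax and 125 ms otherwise, but the group must find its own values.

**3. Could the sections chosen for Luxol fast blue skip the first scan?**

That stain brings back some gray matter orientations, and the maps can be usable. Recovery may fall short of complete, however, so mixing stained and waxed scans could make preparation differences look like anatomy. The group should build the whole stack from paraffin scans and stain the selected sections afterward.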